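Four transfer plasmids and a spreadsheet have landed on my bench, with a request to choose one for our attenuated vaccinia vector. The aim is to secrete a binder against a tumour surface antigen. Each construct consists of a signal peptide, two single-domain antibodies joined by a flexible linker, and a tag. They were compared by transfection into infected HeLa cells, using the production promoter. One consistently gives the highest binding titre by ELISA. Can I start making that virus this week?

I should build the clear winner and check its output once I have the recombinant. Nothing in these constructs calls for a different plan.

The case that would make me hesitate is a surfactant protein D fusion with collagen repeats. Those can lead after transfection of infected cells, then be made poorly from the genome, which is why a collagen-free virus should be built beside them. My candidates contain only antibody domains, a linker, a tag and a secretion signal. There is no collagen to remove, and antibody constructs have generally carried over as expected, although that experience is no guarantee.

I will therefore make one virus, verify the insert sequence and titre the stock. Then I will infect production cells, run a dilution series of the medium in the ELISA, and check the product's size on a reducing blot against the tag. I will also compare growth with the empty vector. If those usual checks pass, the job is done. The other three plasmids can stay in the freezer.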